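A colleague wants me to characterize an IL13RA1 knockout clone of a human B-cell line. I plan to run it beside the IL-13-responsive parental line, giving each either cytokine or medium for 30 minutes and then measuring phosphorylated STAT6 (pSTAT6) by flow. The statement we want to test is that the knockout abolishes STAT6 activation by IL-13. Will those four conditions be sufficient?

The signal in this assay arises when IL-13 engages its receptor and the associated kinases phosphorylate STAT6. Changes in gene expression, including the rise in surface CD23, come afterward.

That gap matters when someone treats a high early signal as proof of a strong later response. Engineered B cells can have similar pSTAT6 and quite different CD23 induction. If I were ranking donors by their eventual response, I would therefore add next-day CD23, measured against untreated cells cultured for the same time.

Here, though, the statement is about STAT6 activation itself. I am measuring the very step we want to describe, and I'm not using a positive signal to forecast anything. An overnight culture would answer a different question.

I'll compare each line with its own medium control. The parental cells must show a clear increase, which tells me that the cytokine and stain worked. If they do, and the clone stays at its unstimulated level, the statement is supported. I'll go ahead with the four conditions and use pSTAT6 as the readout.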